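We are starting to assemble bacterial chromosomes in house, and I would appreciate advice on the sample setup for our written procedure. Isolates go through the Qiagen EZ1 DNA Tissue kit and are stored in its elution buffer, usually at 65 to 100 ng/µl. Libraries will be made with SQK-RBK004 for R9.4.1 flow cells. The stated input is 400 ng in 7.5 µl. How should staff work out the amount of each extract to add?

The usual calculation divides 400 ng by the concentration, but it overlooks the buffer that comes along. Your staff would add about 4 to 6 µl, and EZ1 buffer reportedly inhibits this preparation once it exceeds 2 µl, perhaps because of sodium azide.

Have them confirm the elution liquid first. For EZ1 buffer, they should pipette the calculated volume or 2 µl, whichever is smaller, and top up to 7.5 µl with nuclease-free water. Your usual extracts will then provide 130 to 200 ng. Around 125 ng can still close a chromosome, so these need no cleanup.

For samples providing far less, specify a 1× AMPure cleanup, mixed by flicking and eluted in about 20 µl of water. Staff should then requantify and recalculate, allowing up to 7.5 µl. Set a coverage goal of at least 50× per barcode.

The 2 µl figure remains unverified, so before finalizing the procedure, barcode several volumes of one eluate beside a bead-cleaned portion and compare their yields.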